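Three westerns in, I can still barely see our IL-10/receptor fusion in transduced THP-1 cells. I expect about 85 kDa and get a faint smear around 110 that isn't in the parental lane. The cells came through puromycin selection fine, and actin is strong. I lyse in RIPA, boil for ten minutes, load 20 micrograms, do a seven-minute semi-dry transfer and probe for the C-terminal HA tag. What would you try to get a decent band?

I'd stop boiling the samples first. Membrane proteins often aggregate when boiled and barely enter the gel. The 110 kDa smear is probably your fusion, since it's absent from parental cells and glycosylation readily explains both the extra mass and the spread.

Split one lysate, made with fresh protease inhibitors, and compare 37°C for 30 minutes, 70°C for ten minutes and your usual boil, all in reducing sample buffer. Treat another portion with PNGase F, denaturing it gently too. If the smear collapses toward 85 kDa, you've confirmed glycosylation and gained a sharper band.

Transfer is the next suspect, as seven minutes can be marginal at this size. Load 40 to 50 micrograms on an 8% gel and wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol. Stain the gel afterward to see what stayed behind, because strong actin says little about larger proteins. Include a known HA-tagged lysate to check the antibody.

If it's still faint, expression may simply be low, since surviving puromycin doesn't require much. Immunoprecipitate from 0.5 to 1 mg of lysate with anti-HA beads and blot that. Keep everything cold, as THP-1 lysates are rich in proteases that can clip the tag. If you mainly need proof of expression, surface staining for IL-10 by flow, alongside pSTAT3, will tell you more.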